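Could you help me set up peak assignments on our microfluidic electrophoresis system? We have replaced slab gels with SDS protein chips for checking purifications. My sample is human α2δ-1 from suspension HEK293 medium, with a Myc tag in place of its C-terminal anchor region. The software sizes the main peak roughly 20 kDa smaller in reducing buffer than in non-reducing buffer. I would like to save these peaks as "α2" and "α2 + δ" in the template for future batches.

Find out whether the reduced main species still carries Myc and retains its mass before naming it α2. On gels, this kind of construct can run about 20 kDa lower after reduction while mostly uncleaved. Your chip also infers size from mobility in SDS, so its shift cannot establish cleavage either.

1. Calculate what departing δ would remove, which is roughly 11 kDa plus glycans and tag.
2. Blot reduced and unreduced aliquots for Myc, keeping small proteins on the gel. Strong signal in the large reduced band indicates a continuous chain. A trace near 25 kDa suggests a little cleavage.
3. Leave aliquots with and without 10 mM DTT overnight at 4 °C, desalt, and measure both by linear MALDI-TOF in sinapinic acid. Uncleaved protein gives practically the same mass twice.
4. Should the tests disagree, reduce again under denaturing conditions, since surviving disulphides can mask a cut.

Until then, call the peaks "main, reduced" and "main, unreduced". Expect mostly uncleaved protein, and retest if you change the host or truncation.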